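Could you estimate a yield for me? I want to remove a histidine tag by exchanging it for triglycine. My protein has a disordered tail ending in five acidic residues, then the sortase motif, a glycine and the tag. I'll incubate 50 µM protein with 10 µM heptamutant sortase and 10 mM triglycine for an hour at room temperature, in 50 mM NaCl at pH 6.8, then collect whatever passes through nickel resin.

Your yield depends on a processing site that directly abuts a very lopsided stretch of sequence. It is easy to assume that any site on a mobile chain will be handled quickly, but enzymes can be sensitive to residues outside the motif that they formally recognise.

For you, that stretch is the five acidic residues, and every molecule that sortase fails to process keeps its tag. Expect a disappointing flow-through, with unreacted protein left on the resin. You could easily mistake this for a sticky protein or a weak batch of enzyme.

Under your conditions, an acidic run right before the motif can leave the reaction incomplete even at four hours. It possibly interferes with the leucine's entry into sortase's hydrophobic pocket, although charge itself hasn't been established as the cause. I can't give you a percentage at one hour.

I would reclone with a spacer ahead of the motif, even though the tail is disordered. The spacer stays in your product, so choose according to what you can tolerate. With one glycine, extend the incubation to four hours and expect better than 90% conversion. With ten residues of glycine and serine, expect completion within 30 minutes. Since you are presumably removing the tag to get nearer to the native protein, take the single glycine, follow a small reaction by intact mass every half hour, and load the column once the product stops rising.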